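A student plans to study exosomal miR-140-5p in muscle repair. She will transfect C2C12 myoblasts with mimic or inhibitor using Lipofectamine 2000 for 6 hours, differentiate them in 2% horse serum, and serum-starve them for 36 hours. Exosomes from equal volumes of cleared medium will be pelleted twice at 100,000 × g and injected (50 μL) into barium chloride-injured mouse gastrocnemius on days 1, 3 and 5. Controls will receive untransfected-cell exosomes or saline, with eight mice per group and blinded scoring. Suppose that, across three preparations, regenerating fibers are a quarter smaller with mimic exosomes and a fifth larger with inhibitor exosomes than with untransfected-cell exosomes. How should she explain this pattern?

Because equal volumes of medium were used, the preparations might differ in vesicle dose, and lipid transfection could alter vesicle release. However, both transfected groups received the same reagent, yet their effects fall on opposite sides of the untransfected control. A shared lipid effect could shift both results but would not produce that reversal. A dose explanation would require the two oligonucleotides to change yield substantially in opposite directions, for example by altering differentiation. That is possible but less economical than opposing changes in microRNA activity, and particle counts would check it.

Residual transfection complexes could also pellet at 100,000 × g. The six-hour exposure is followed by days of culture and medium changes, which should remove most free complexes, although internalized oligonucleotide can be released later. This matters for identifying the carrier, but is unlikely to reverse the conclusion about miR-140-5p, since mimic and inhibitor would retain their opposing activities by either route.

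The best explanation is that miR-140-5p restrains the growth of regenerating fibers. Preparations from mimic-treated cells increase that restraint, giving fibers a quarter smaller, while those from inhibitor-treated cells relieve it, giving fibers a fifth larger. She should describe this as an effect of exosome preparations from cells with altered miR-140-5p, with oligonucleotide transfer as the likely route. The saline comparison will show whether inhibitor preparations improve on untreated repair. Claiming direct exosomal delivery would additionally require a scrambled-transfection control, gradient-purified vesicles at matched doses and evidence of altered target expression in the muscle.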